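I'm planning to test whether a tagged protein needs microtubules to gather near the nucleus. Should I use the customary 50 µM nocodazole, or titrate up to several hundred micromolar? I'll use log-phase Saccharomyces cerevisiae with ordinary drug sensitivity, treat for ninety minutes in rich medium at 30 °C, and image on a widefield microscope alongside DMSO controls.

You are letting a single conventional dose answer a yes-or-no question. That misleads when the convention comes from a sensitive system and the new one has a higher threshold, because too small a push looks like no dependence at all. It can happen when the filamentous fungus Podospora is mounted in nocodazole and filmed at once. Its bundles can survive 175 µM and require about 350 µM, for reasons unknown. Labs disagree on this, so check against a tubulin reporter if you ever take up such a fungus.

Your cells, however, are budding yeast, in the very conditions for which the convention was established. Go ahead with 50 µM, which is 15 µg/mL. Treat for your ninety minutes, keep the drug present while imaging, and compare with the DMSO controls.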